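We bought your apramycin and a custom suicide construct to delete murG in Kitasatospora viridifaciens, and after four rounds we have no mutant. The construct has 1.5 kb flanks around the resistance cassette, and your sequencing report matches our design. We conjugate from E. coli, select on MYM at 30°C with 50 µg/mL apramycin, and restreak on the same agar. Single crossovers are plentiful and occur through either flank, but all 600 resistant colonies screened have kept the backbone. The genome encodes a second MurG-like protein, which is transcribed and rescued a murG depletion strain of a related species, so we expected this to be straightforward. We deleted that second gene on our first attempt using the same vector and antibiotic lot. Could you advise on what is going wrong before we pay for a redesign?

Hold off on the redesign. The likeliest problem is selecting on MYM. In this species, murG deletions can be unrecoverable on MYM even though the paralog, MglA, supports normal growth there once they are established. Why is uncertain. Crossovers through both flanks and your successful second deletion argue against faulty reagents.

- First, move your single crossovers (with mglA intact) to LPMA, which contains 20% sucrose. Grow them for two or three nonselective passages, then plate well-fragmented mycelium on LPMA with apramycin, and on MYM for comparison. Stay on LPMA through restreaking and screening, because the gene is lost at the second crossover. Incubate for 10 to 14 days and include the smallest colonies.
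- In parallel, integrate murG under a constitutive promoter into a single crossover strain, using another marker, with empty vector as the control. Deletions arising only with the extra copy indicate that murG is required for recovery under those conditions. A third strain overexpressing the paralog tests whether its expression is limiting.
- If even the complemented strain yields nothing, suspect polarity on downstream division and cell wall genes, or rare second crossovers. That would justify an in-frame deletion with counterselection or I-SceI cleavage.

Confirm candidates with PCR across both junctions, using primers outside the flanks, and check by sensitive PCR that the native gene is absent, as these cells carry multiple chromosomes. Then move them promptly to MYM and check for hyphae, since prolonged high sucrose can select variants that grow without walls. If deletion requires complementation even on LPMA, CRISPRi is a useful fallback for studying depletion, although it also represses downstream genes.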